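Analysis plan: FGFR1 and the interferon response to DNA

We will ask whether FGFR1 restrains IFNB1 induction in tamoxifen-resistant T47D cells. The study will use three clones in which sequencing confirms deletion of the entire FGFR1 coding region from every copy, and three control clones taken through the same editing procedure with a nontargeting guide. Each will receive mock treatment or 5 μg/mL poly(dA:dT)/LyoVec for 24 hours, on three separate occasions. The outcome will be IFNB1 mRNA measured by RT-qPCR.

**Target status.** When FGFR1 is silenced with a hairpin in this line, a day of poly(dA:dT) partly restores its mRNA, and depletion has to be measured again in the stimulated samples. That recovery needs a gene to transcribe. These clones have no FGFR1 coding sequence left, so their genotype establishes loss of the target throughout the assay, and no check for rebound is required.

**Calculation.** For each sample, ΔCt will be the IFNB1 Ct minus the mean reference-gene Ct. Log2 induction will be mock ΔCt minus stimulated ΔCt. If IFNB1 is undetectable in mock samples, we will compare stimulated ΔCt values directly. We will average the three runs within each clone, then compare deletion and control clones, with the clone as the unit of replication.

**Interpretation.** Consistently greater induction in deletion clones will support a restraining role. An estimate near zero with a narrow confidence interval will count against a substantial effect under these conditions. We will report the difference and its interval as the effect of FGFR1 loss.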